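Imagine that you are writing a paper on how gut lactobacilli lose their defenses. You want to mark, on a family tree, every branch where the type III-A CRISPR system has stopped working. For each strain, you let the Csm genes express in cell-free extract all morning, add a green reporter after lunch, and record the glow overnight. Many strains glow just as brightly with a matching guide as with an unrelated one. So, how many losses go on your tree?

You cannot mark any yet. That morning of expression can wipe out repression by a perfectly good Csm complex, even though it makes Cascade repress harder. Run the strains again with every plasmid added at the same moment, and include guides near the beginning of the transcript, because a late site can hide activity too. Subtract background, then divide the targeting signal by the nontargeting signal. We know this behavior from very few systems, so try both schedules on a strain that represses. Wherever the wells stay bright, draw a question mark.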